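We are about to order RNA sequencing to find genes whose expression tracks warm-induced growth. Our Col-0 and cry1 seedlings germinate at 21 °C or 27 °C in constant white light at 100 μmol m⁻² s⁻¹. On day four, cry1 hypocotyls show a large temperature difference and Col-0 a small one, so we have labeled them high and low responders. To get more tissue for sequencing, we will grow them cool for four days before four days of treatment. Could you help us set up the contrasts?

Hold the order, because your high and low labels may swap on the new schedule. CRY1 masks the response of seedlings warmed from germination in bright, constant light. After four cool days, however, warmth can more than triple Col-0's length while only about doubling cry1's. You could end up reading the gene list backward.

First, fix one combination of schedule, intensity and photoperiod for both measuring and sequencing. Your proposed transfer at 100 should serve well. If you need treatment from germination, reduce the light to about 10, where cry1 is also expected to trail Col-0 in percent terms. Bright eight-hour days are another option, but compare day lengths in your cabinets and establish cry1's behavior afresh.

Second, pilot both genotypes at 10, 40 and 100 on that schedule. Your present pattern, weak Col-0 and strong cry1, is the sign that dimming or pre-growth is needed. Support for the reversal is limited to one laboratory and one allele, so verify it under your lamps.

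Third, measure 30 or more seedlings per group in three biological replicates. Use mean lengths to get 100 × (L27 − L21)/L21, and divide cry1's result by Col-0's. Keep the absolute lengths in view, because cry1's tall cool baseline lowers its percentage.

Fourth, include pif4 and phyB. With transfer, pif4 should be almost unresponsive and phyB should retain roughly a third of the Col-0 response. Should you want phytochrome-driven expression free of cryptochrome interference, run a separate four-day assay in continuous monochromatic red at 10. In that assay phyB is almost unresponsive, while pif4 retains roughly 40%.

Finally, harvest RNA from plates grown alongside those you measure. Contrast warm with cool within each genotype, test the genotype-by-temperature interaction, and interpret it using those matched lengths. Do not pool schedules, which differ in both age and temperature history. Even if cry1 responds less, that alone will not show that CRY1 directly promotes warm signaling.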